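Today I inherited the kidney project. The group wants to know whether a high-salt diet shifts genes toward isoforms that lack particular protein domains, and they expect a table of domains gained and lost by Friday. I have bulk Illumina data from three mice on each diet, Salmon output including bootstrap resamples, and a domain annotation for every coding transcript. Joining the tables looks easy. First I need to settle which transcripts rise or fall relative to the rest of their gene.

Every domain claim will inherit the errors in my transcript calls, so the test and its input matter most. Similar isoforms share reads, which adds noise to their estimated counts. Dividing by the bootstrap overdispersion makes them approximately negative binomial again.

My instinct was satuRn, but with three mice per diet it would probably return nothing, and I might wrongly report that domains are unaffected. Division would only worsen its rankings, so if I run it, it gets raw estimates. DEXSeq improves with divided counts, yet stays too liberal for individual transcripts, which are exactly what I need. DRIMSeq overcalls either way. That leaves the rewritten diffSplice on divided counts, which has much better power and sound error control.

1. I will confirm that I have edgeR 4.6 and limma 3.64 or later, and leave diffSpliceDGE alone.
2. I will read the folders with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`.
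3. That matrix goes into a DGEList with gene identifiers, followed by filterByExpr and normLibSizes. I will keep the default filter.
4. I will fit with glmQLFit, since I need neither the random blocks nor the sample weights of voomLmFit.
5. I will give diffSplice the gene identifiers and the diet coefficient, so each transcript's log-fold-change is tested against its siblings.
6. I will join significant topSplice t-test results to the domain table. For a gene summary, Simes suits a single shifting isoform and the F-test suits several.

The case for this is the developers' own simulations, which omitted unannotated transcripts, and other groups' results vary. Before Friday I will plot biological coefficient of variation against abundance for both matrices, looking for ambiguous transcripts to settle onto the curve and for larger prior degrees of freedom. I also want t-test and F-test histograms that are flat beyond an initial peak.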